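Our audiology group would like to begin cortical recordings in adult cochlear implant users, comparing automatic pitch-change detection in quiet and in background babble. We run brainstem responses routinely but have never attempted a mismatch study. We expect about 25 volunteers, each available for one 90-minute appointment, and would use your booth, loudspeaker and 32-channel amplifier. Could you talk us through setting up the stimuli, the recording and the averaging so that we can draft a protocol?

I would use a simple two-tone oddball and design it around trial count and implant artifact. Pilot on a few normal-hearing listeners, then two or three implant users.

1. Start with 1000 Hz standards and 1500 Hz deviants, 75 ms long with 10 ms ramps, checking that they fall in different channels of each map. Present one every 600 ms, with 15% deviants and at least two standards between them.

2. Play tones at 65 dB SPL from one metre ahead, adding continuous babble at +10 dB SNR. Keep processor settings fixed, disable adaptive noise reduction where possible, and remove any opposite device, plugging that ear if needed.

3. Run four five-minute blocks per condition in counterbalanced order, swapping the tones' roles in half. That gives 300 deviants per condition and leaves 50 minutes for setup, breaks and a brief discrimination test. Show a silent subtitled film.

4. Sample at 1000 Hz or more, with a passband of about 0.1 to 200 Hz, since brainstem filters would remove the response. Record eye movements, skip electrodes over the coil, and measure the trigger-to-sound delay.

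5. Remove blinks and implant artifact with independent component analysis, filter to 30 Hz, and epoch from minus 100 to 500 ms. Baseline-correct, reference to the opposite mastoid, and reject sweeps exceeding ±100 µV, aiming to keep 200 deviants.

6. Subtract each tone as standard from the same tone as deviant, which also cancels much of the remaining artifact. Omit standards immediately following deviants. Measure mean amplitude at Fz and FCz in a window fixed after piloting, roughly 150 to 250 ms.

Expect smaller, later responses in babble, and none visible in some individuals. If babble abolishes the response in piloting, use +15 dB or an octave separation. Check for an N1 to the standards first, because without it you may have an audibility or trigger problem.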